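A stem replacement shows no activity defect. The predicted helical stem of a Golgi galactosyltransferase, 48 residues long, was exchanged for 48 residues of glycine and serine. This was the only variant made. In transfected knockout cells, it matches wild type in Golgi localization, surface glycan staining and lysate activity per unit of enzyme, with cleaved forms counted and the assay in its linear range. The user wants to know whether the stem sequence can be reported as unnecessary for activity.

Report that conclusion for the conditions tested. No further linkers are needed to support it.

A lone linker of the native residue count causes trouble when it loses activity. Flexible chains and helices have different reach per residue, so the loss could reflect an unsuitable length. In that event, you would add a minimal linker and one at 50–60% of the native count, then interpret whichever worked best.

Here the first replacement already performs like wild type, so there is no loss to explain. An enzyme lacking the native stem sequence reaches the Golgi and does its job, and a poor result at some other length could not undo that finding.

Present the cellular staining, normalized activity and localization together, and state the linker length and expression system. Note that rescue in transfected cells may be stronger than it would be at endogenous expression. Limit the claim to activity, because a fully active replacement can still turn over faster or assemble poorly. If those properties matter, test them by cycloheximide chase and by co-immunoprecipitation of differently tagged copies.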